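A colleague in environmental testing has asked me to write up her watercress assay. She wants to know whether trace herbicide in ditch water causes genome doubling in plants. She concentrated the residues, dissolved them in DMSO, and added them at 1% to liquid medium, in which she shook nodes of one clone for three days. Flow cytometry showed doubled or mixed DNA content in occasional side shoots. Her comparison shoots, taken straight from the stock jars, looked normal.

Her comparison shoots never met the DMSO or the shaker. They help rule out mixoploid stock, but the exposed nodes differ from them in much more than residues. Shaking in liquid with solvent can produce occasional doubled shoots by itself. Support for that is narrow, and I don't know whether watercress behaves this way, but her signal is small enough to be explained by it.

I will ask for a repeat with several extract dilutions and a concurrent blank, all at 1% DMSO, shaken and subcultured identically. The blank needs as many nodes as each dilution. I want about 60 survivors at minimum, because even zero in 60 only excludes rates above roughly 5%.

Crucially, the blank must have its ploidy read too, one shoot per survivor, with doubled and mixed shoots counted apart. My estimate will be the exposed proportion minus the blank proportion, with its confidence interval and Fisher's exact test. I will compare deaths as well.

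For now, I can say that doubled shoots appeared, but I can neither blame nor clear the ditch water.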